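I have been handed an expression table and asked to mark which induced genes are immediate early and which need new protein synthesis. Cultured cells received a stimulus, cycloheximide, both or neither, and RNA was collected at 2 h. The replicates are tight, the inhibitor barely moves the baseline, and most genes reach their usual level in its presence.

Reaching the usual level doesn't tell me they got there on schedule. A gene could be down by half at 1 h and recover, perhaps because its feedback repressors never get made. My clean controls wouldn't reveal that. Evidence for such recovery is narrow, so I'll check directly by requesting all four conditions at each gene's first rise. Using linear values, I'll calculate 1 − (both − neither)/(stimulus − neither). An early loss of 20–80% means probable second phase, while immediate early requires staying below 20% throughout. Meanwhile, I'll mark these genes "resistant at 2 h, class unresolved."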